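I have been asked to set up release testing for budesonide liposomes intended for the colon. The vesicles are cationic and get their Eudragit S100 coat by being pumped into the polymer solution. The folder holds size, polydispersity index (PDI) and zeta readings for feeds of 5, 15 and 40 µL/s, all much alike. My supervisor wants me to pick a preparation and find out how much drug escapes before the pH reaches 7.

Slow feeds can agree because they all aggregate similarly. Early vesicles probably turn negative and catch the positive latecomers, so I could be measuring release from clumps. First I'll make replicates slowly, at 250 µL/s and by one quick injection, always into excess polymer at 1000 rpm. Whichever reproducibly stays nearest the uncoated size and PDI goes into release testing. The evidence covers just one formulation, so I need this check. If clumps persist, I'll try both less and more polymer, since a shortage causes aggregation but extra isn't always better.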